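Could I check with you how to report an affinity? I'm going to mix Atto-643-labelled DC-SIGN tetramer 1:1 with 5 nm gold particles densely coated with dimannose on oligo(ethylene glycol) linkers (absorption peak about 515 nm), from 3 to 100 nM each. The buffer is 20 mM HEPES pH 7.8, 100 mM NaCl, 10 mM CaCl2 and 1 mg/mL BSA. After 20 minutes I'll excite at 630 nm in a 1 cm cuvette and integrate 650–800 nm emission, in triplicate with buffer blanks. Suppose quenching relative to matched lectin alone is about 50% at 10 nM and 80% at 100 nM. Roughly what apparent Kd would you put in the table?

With both partners at concentration C, binding depletes the free species, so an effective 1:1 model gives Kd = C(1 − f)²/f, where f is the bound fraction. If bound lectin is fully quenched, 50% at 10 nM gives 5 nM, and 80% at 100 nM also gives 5 nM.

Gold can dim the signal simply by absorbing light, although these wavelengths lie well beyond its peak. Taking a rough extinction coefficient of one to two million per molar per centimetre in the red, the loss would be about 2 to 4% at 10 nM and 20 to 35% at 100 nM. Corrected quenching would then be about 48% and 70 to 75%. Refitting with a free quenching plateau gives roughly 3 to 4 nM, so the correction is worthwhile but leaves the affinity in the same range.

Nonspecific adsorption would itself need nanomolar affinity to explain the signal. That is unlikely with a dense glycol and sugar coat and about 15 µM BSA, whereas multivalent dimannose binding in calcium readily accounts for it. Reversal by EDTA or excess mannose would confirm specificity and measure the residual optical loss.

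The table can reasonably give an apparent Kd of about 5 nM, to one significant figure, with the final value taken from an absorbance-corrected, depletion-aware fit of the full series. A footnote should state that it is expressed per particle and per tetramer, and describes multivalent avidity under an effective 1:1 model.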